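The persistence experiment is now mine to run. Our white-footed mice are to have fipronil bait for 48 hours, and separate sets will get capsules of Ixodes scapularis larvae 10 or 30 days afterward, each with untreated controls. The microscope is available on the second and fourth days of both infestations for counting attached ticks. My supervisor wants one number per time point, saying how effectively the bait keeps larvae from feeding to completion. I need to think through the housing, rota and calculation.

It would be easy to subtract the fourth-day count from the second-day count and call the remainder fed. But wherever protection has slipped, that will put efficacy about 10 to 15 points above what recovery gives, because it loses a bigger fraction of the successful larvae on treated mice. The likely reason is that dead larvae stay put while newly visible ones cover for those that leave. I could hand over a perfect score for a bait that is letting ticks through. I need to catch the replete larvae themselves.

I'll request ten treated and ten control mice per time point, making forty in all. At 40 larvae each, that means 1,600 larvae.

Housing matters most. Every mouse, controls included, gets its own cage above its own water moat, so each fallen larva can be assigned to a host.

The rota needs two moat searches a day from infestation through day 4, with spare days for any mouse still carrying live, feeding larvae. At each search we'll remove the replete ones and log them against the animal's number. Over a third of the applied larvae will never turn up, and I won't label those as either fed or killed.

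I'll still use the microscope sessions to describe attachment, engorgement and death on the skin.

I'd also like plasma fipronil sulfone measurements to help interpret failures. I expect nearly all survivors to come from mice with no quantifiable level, although even those mice can retain some protection.

For each time point, C will be the mean replete count per control and T the mean per treated mouse. My supervisor will get 100 × (C − T) / C, and since one mouse could account for every survivor, I'll put the individual counts directly underneath.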